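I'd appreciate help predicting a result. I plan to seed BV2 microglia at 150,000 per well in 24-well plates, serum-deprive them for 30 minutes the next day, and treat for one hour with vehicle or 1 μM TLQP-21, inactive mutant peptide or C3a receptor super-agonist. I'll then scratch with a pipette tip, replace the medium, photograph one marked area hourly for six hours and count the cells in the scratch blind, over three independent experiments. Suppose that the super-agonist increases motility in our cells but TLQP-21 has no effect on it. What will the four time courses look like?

Let's follow one BV2 cell. It attaches overnight, then loses serum for half an hour, which quiets some signaling but is too brief to do much harm. For the next hour it sits in peptide or vehicle. If it meets the super-agonist, its C3a receptors signal within minutes, it reorganizes actin and it becomes more motile. With TLQP-21, on our assumption, it moves just as it would with mutant peptide or vehicle. Then a tip clears away its neighbors, the medium changes, and it has open space to crawl into.

Is it still stimulated at that point? If the fresh medium has no peptide, receptor signaling will fade, and some desensitization will already have occurred. But we start watching immediately, and changes in polarity, adhesion and downstream signaling can outlast receptor occupancy. To erase the difference, these would have to reset before the edge cells moved even a short distance into the gap. A lead gained early, perhaps growing more slowly later, is more likely, and our counts would retain that lead.

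Could our cell instead divide or die, and fool us that way? With a doubling time of roughly a day, numbers rise only about 20% in six hours, and less without serum. A peptide would have to change that rate drastically to rival migration into an initially empty strip. Substantial death from this brief 1 μM exposure is also unlikely, and we would see rounding and detachment in the photographs.

So we draw four curves starting near zero and rising over six hours. Vehicle, mutant peptide and TLQP-21 overlap within experimental scatter, climbing steadily because BV2 cells migrate without added stimulus. The super-agonist curve climbs faster, separates over the first few hours and finishes highest, although its later slope may approach that of the other three.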